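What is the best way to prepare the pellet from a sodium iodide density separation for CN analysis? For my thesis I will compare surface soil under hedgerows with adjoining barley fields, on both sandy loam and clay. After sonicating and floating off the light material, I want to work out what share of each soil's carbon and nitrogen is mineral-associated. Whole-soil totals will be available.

Drain, dry, weigh and homogenise it with the salt still in. Washing three times costs about a tenth of the soil's entire organic carbon. Some soils lose hardly any and others a fifth, which distorts comparisons.

Beforehand, measure carbon and nitrogen in the reagent and ask whether your instrument tolerates iodide. Calculate concentration × salty pellet mass ÷ starting dry soil mass, then divide by whole-soil concentration for the share.

Even nitrogen-free iodide recovers only about half to four-fifths of soil nitrogen, washed or not. Check that recovery separately, and leave your pellets unwashed for carbon.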